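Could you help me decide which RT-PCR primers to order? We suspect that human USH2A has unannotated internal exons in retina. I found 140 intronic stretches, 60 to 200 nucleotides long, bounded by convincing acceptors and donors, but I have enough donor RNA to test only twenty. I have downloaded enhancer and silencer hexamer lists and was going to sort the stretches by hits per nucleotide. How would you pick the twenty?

Pick those that differ most from their neighboring intron, with more enhancers and fewer silencers. Pseudo-exons usually resemble their surroundings, which hits per nucleotide cannot reveal. This matters most for silencers.

Drop three bases from each end of a stretch. Take 100 flanking bases on either side, skipping 20 before it and 6 after it. For each list, find the fraction of sense-strand bases covered by motifs in the stretch (De) and in both flanks together (Di). Then sort on (De − Di) / max(De, Di), using zero if neither has matches.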